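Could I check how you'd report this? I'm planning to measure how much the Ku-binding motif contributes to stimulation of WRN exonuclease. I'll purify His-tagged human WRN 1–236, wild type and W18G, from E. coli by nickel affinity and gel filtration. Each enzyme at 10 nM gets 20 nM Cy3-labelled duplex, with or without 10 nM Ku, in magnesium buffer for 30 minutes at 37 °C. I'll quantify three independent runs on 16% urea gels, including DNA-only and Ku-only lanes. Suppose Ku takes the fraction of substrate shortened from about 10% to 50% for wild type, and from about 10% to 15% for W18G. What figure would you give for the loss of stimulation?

The exonuclease domain digests DNA on its own, and the motif lets Ku recruit it to the end, so stimulation is the activity gained over each enzyme's own baseline. Could W18G simply have damaged the enzyme? If so, it should also be less active without Ku. Both proteins shorten about 10% of the substrate, though, and residue 18 lies outside the catalytic fold, so I'm comfortable reading this as a loss of response to Ku.

For wild type, Ku adds 40 percentage points, and for W18G it adds 5. The mutant retains 5/40 of the response, which is a loss of 87.5%. Comparing 5-fold with 1.5-fold directly would give 70%, but that counts basal activity as stimulation.

I'd write, “W18G reduced Ku-dependent stimulation by roughly 90%, from about 5-fold to 1.5-fold, without changing basal activity.” Calculate the loss for each of your three runs and give the mean and spread, specifying that it refers to the fraction of substrate shortened at 30 minutes.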